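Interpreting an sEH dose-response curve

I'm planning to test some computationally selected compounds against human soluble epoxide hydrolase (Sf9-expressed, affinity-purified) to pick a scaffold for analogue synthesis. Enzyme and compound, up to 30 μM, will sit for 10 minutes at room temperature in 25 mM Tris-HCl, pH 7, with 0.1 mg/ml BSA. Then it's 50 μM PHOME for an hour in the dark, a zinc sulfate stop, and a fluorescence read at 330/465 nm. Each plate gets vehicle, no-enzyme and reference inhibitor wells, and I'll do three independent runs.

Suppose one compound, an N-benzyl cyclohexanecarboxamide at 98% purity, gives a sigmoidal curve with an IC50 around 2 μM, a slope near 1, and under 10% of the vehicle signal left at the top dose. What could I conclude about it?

We are measuring the fluorescent naphthaldehyde released after PHOME hydrolysis, so let's first ask whether the compound could hide that signal. Removing over 90% of it at 30 μM would take very strong absorption or quenching. An isolated benzene ring and an amide absorb essentially nothing at 330 or 465 nm, and neither will trap the aldehyde, so we can dismiss that.

Could it be aggregating and taking the enzyme with it? This is a small, only moderately lipophilic molecule, unlikely to form colloids at 2 μM. The BSA offers some protection, and a slope near 1 fits ordinary binding. We also have a good chemical reason for real inhibition: a secondary amide can accept hydrogen bonds from the two active-site tyrosines and donate one to the catalytic aspartate, with its rings occupying the hydrophobic channel.

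Then we have the remaining 2%. At the IC50, a single impurity could reach roughly 40 nM, so it would have to be very potent. One candidate is dicyclohexylurea, a nanomolar sEH inhibitor left by DCC amide coupling. But we would need that particular route to have been used and the urea to make up much of the impurity, and we have evidence of neither, while micromolar potency is quite reasonable for the amide itself. If DCC was used, we should check by LC-MS or NMR, since UV purity would miss the urea.

With the controls behaving, we can conclude that this is most likely a genuine sEH inhibitor, with an IC50 of about 2 μM under these conditions, and a sensible scaffold for analogues. The number is not a Ki and does not establish mechanism, selectivity or cellular activity. Remaking the parent from the acid chloride alongside the first analogues would confirm the hit with little extra work.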